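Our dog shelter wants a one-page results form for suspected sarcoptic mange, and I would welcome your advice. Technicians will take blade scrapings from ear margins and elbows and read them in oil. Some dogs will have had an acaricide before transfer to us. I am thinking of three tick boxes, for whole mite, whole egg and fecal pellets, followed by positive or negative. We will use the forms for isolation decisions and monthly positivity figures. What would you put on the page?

Most shelters would start with your three boxes and an instruction to scan the whole coverslip. That leaves nowhere to put a leg or half an eggshell. The pieces may come from blades cutting mites or from eggs hatching. Among human scrapings with any scabies material, about a third have fragments and no intact mite or egg, so your form would lose up to that share there, with pellets rescuing some. I would not assume the same figure for dogs.

1. Print five boxes with definitions, and let any of them make a slide positive. "Mite" means mouthparts and most of the body in one field. "Egg" means a complete shell. "Mite fragment" covers mouthparts, legs and body pieces, down to a long bristle or a few spines. "Eggshell fragment" covers joined halves, single halves, slivers and irregular scraps. "Pellets" means piles only.

2. Add a space for a second reader's initials for slivers and scraps, which are easily confused with artefacts. Keep counting clear mite parts and larger shell pieces even when the scraps are doubtful.

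3. Add a treatment date. Fragments alone do not show a live infestation, so list treated dogs separately.

4. Give monthly positivity with and without fragments. Regard older counts that excluded them as minimum numbers of slides with mite material, and do not multiply them up.

5. Test whether the new boxes earn their place, since your technicians might already tick "mite" for a recognisable piece. Save consecutive slides until you have 30 to 50 routine positives. Ask someone blind to the results to list every feature on all of them, negatives included, and count the routine negatives with fragments that two readers agree on.

If that count is zero, stay with your current reading. Otherwise adopt the five-box form for good, and hold untreated dogs with agreed fragments in isolation until the vet has seen them.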